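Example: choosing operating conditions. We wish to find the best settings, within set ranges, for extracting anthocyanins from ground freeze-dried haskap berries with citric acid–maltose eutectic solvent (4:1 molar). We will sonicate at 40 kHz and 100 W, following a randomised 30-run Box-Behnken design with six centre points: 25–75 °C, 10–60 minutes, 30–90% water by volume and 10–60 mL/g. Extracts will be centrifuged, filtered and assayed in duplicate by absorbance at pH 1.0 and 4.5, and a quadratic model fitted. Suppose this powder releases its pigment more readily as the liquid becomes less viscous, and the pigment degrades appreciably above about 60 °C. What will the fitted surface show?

Water lowers viscosity, which also improves cavitation and filtration, so yield should climb with water content. Plain water might do equally well, but that matters only to a claim that the eutectic is superior. It cannot change the best settings within the stated ranges.

Citric acid stabilises the pigment, but also enters the assay. Concentrated, lightly diluted extracts could pull the pH 4.5 buffer down and read low. This would mainly steepen the real water trend, and checking the cuvette pH with adequate dilution controls it. Maltose adds viscosity, while any browning largely cancels between the two pH readings.

Heat both thins the liquid and destroys pigment, and sonication adds some heat of its own. Faster release helps early, whereas degradation accumulates with time, so the best temperature depends on duration.

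The surface should therefore rise towards 90% water, with its best value at or near that boundary, and improve with liquid-to-solid ratio before flattening. Temperature should show downward curvature and a negative interaction with time: long runs will peak around or somewhat below 60 °C, while short runs may favour hotter conditions. The predicted best setting should be dilute, warm and fairly brief, and merits a confirming run because this design does not sample the corners.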